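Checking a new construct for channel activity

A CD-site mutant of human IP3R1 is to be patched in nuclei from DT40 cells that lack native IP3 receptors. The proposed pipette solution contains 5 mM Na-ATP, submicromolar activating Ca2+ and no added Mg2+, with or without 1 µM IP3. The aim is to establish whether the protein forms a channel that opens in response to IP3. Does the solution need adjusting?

No adjustment is needed. High Na-ATP causes trouble when you are judging inhibition by high Ca2+, because 5 mM can make a defective CD-site mutant resemble wild type. That question calls for a comparison at 100 µM.

Here you are asking only whether IP3 gates the channel. Clear openings settle that, and 5 mM ATP helps supply them. Record with and without IP3 in otherwise identical solutions, include wild type as a positive control, and look for openings that depend on IP3. Proceed at 5 mM.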